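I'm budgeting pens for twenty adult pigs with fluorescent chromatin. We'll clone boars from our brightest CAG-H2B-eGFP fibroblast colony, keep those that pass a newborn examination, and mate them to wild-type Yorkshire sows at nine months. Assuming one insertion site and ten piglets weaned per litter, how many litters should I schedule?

Your calculation assumes that a sound newborn becomes a sound adult, while your selection maximises the output of a protein that functions inside the cell. An overload of that kind may take months to show, making early survival a poor basis for planning.

On inheritance alone you would need four litters. But CAG-H2B-eGFP pigs can develop neurodegeneration requiring euthanasia at three to five months, probably from excess histone fusion. Your boars might never reach mating, and extra litters wouldn't help, because offspring are affected too.

Budget first for new donor cells, with IRES-H2B-eGFP inserted heterozygously into the ACTB 3′ untranslated region. You'll get healthy breeders with about half the fluorescence, which is plenty. Pick colonies for uniform nuclear signal. Then allow five litters for some margin, starting with one and scheduling the rest once both sires and offspring have kept a normal gait well beyond five months.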